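A serum-starved cell can respond strongly to added growth factor while its own supply has dwindled. That decline probably explains why starving cells to clean up an assay can hide their normal self-stimulation, despite a working positive control.

Heavy doses of ribosome-stalling drugs, intended to preserve a protein's association with ribosomes, can likewise weaken its signal, probably by making cells stop initiating translation. Both preparations change the cells and create a convincing absence.

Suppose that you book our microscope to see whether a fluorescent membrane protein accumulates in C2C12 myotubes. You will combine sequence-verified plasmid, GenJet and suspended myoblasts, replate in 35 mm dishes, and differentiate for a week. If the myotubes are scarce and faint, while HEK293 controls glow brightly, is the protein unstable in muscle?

Here again, preparation could suppress the activity on which the readout depends. Detachment and polymer stand in for starvation or drug treatment, and myotube formation is what disappears. Like the added growth factor, your control bypasses the vulnerable process, because HEK293 cells needn't fuse. You could wrongly call a stable protein unstable.

The manufacturer's suspension method gives poor C2C12 differentiation and little expression, probably from stress. Before judging the protein, transfect an attached layer at about 95% confluence, under just 200 µL serum-free DMEM. Add 2 µg plasmid and 8 µL GenJet, preincubated for 15 minutes in another 200 µL. Allow 20 minutes at 37°C, add 2 mL growth medium, and induce differentiation 3.5 hours later.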